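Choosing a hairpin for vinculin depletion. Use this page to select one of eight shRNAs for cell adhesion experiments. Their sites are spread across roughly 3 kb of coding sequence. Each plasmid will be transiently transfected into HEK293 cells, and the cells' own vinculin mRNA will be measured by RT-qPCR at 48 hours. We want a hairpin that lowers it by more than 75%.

The natural first move is to compare all eight against the whole transcript and take the strongest, and here that is correct. Target length becomes a concern when a GFP reporter stands in for the real message. In transient HEK293 assays, most hairpins against HIV-1 Gag, Pol and Env look weaker on 1.5–3 kb reporter inserts than on short fragments. This assay has no insert, and it reads the very transcript we need to deplete.

1. Transfect each hairpin alongside empty-vector and non-targeting controls, in three independent experiments, so that replicate variation is visible.
2. Check that transfection efficiency is high and similar across wells, because untransfected cells still contribute vinculin RNA.
3. Normalise to stable reference genes and then to the non-targeting control, to correct for RNA input and general effects of transfection.
4. Apply the 75% cutoff directly, since these values already describe the native target.

Take the strongest consistent hairpin that passes into the adhesion work, without cloning any fragment reporters.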